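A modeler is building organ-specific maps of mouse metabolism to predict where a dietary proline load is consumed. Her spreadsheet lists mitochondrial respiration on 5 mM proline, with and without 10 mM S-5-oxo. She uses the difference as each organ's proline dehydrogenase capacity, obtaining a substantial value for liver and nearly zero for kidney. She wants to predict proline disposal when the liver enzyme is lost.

**1. Kidney's zero comes from an S-5-oxo subtraction. Can the model use it?**

No. This dose inhibits liver respiration but essentially misses kidney's proline dehydrogenase, so the subtraction hides real activity.

**2. How would the prediction suffer?**

It would wrongly leave the kidneys unable to oxidize proline, exaggerating dependence on liver.

**3. What should replace those inputs?**

She should obtain rates with 2, 5 and 10 mM tetrahydro-2-furoic acid (THFA), which inhibits both tissues, at unchanged proline. Vehicle minus the 10 mM rate gives a conservative estimate of enzyme-dependent respiration. Evidence is sparse, so she should confirm each organ's dose response before refitting.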